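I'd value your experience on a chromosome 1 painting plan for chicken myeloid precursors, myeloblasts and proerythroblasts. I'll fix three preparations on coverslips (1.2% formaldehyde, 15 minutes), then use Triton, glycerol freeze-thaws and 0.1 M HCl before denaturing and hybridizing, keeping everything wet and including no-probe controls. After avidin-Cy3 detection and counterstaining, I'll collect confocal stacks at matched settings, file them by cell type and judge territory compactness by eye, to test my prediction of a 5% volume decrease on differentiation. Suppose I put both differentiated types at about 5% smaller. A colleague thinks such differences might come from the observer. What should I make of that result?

If this ended in a wrong answer despite clean controls, the first place I'd look is the step where images become a number. No-probe controls reveal background, and matched settings keep acquisition consistent, but neither checks your judgement. Because the stacks are filed by cell type, you would be viewing each one knowing what you predicted.

A 5% decrease in volume is only about a 1.7% decrease in diameter. For a territory roughly 2 to 3 μm across, that is 35 to 50 nm, less than a typical confocal pixel and well below the optical blur. Territories are also irregular, fuzzy at the edges and far more variable than that between cells. Averaging many measurements can recover a small shift, but visual impressions of compactness cannot, and very little expectation would supply the entire effect.

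Paint brightness matters too. Modest differences in probe access between cell types could move the apparent boundary by the 20 nm or so required, even at matched settings.

Your colleague is right, so I would treat the result as neither supporting nor refuting your prediction. The stacks should still be usable. Have someone code and mix them, then measure volumes by automated 3D segmentation with a rule fixed beforehand. Check that any difference survives a range of intensity-normalized thresholds, and record nuclear volume and DNA content to account for cell-cycle differences. Compare the effect across your three preparations, bearing in mind that if they vary by more than a few percent, 5% may remain unresolved.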